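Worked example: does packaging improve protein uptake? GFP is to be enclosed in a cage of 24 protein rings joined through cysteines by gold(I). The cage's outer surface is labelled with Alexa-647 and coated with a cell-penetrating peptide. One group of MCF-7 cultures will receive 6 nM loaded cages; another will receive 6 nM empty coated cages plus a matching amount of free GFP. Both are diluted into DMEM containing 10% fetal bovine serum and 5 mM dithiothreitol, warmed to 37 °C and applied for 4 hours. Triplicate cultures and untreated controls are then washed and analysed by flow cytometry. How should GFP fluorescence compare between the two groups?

Let's start with what holds this cage together. Each link between rings is a gold(I) ion bridging two cysteine sulfurs. Those links can withstand heat and denaturants, but gold(I) readily swaps one thiol for another. Our comparison only works if they survive long enough for the peptide coat to carry GFP into cells.

Would the medium alone break them? DMEM supplies cystine, the oxidised form, and 10% serum contributes only tens of micromolar free thiol at most, as a rough estimate, largely on albumin where it is poorly accessible. We would not expect that to dismantle most cages before uptake.

The 5 mM dithiothreitol is another matter. It supplies 10 mM of small, accessible thiol groups. Even allowing roughly a hundred or so gold bridges per cage, 6 nM cages contain under 1 μM gold, so competing thiol is in about ten-thousandfold excess. Cystine and air will consume some, but millimolar thiol will remain during the early incubation. We should expect the cages to open on a scale of minutes, probably starting during warming, while uptake takes hours.

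Now we can redraw the two tubes. The loaded cages become peptide-coated rings plus released GFP, and the empty cages become peptide-coated rings plus the free GFP we added. These are essentially the same mixture. The rings may still enter cells and give an Alexa-647 signal, but that would not show delivery of intact cages. Four hours in this much dithiothreitol also stresses the endoplasmic reticulum and can loosen cells in both groups.

GFP fluorescence should therefore be about the same in the two groups and close to untreated controls, because nanomolar free GFP enters cells poorly. That would tell us nothing about whether packaging helps. We should omit the dithiothreitol, confirm by native gel that GFP stays with the cages after four hours in medium, and keep dithiothreitol pretreatment only as a deliberate disassembly control.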